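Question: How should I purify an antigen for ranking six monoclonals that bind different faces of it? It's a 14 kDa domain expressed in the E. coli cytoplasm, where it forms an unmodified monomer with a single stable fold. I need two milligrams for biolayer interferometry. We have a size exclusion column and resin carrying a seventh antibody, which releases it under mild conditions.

Best answer: Keeping only what sticks can bias a result when the material left behind is different. Gut tissue in culture can seem unresponsive because the responding villi fell off and were poured away. Likewise, an apex-antibody column can yield native-looking HIV-1 Env with reduced binding at the faraway CD4 site, probably because Env comes in many glycosylated forms.

Such sorting needs varieties to sort. Your domain has no glycans or other modifications and just one fold, so captured and escaped molecules are alike, and losses cost only yield. Bind it to your antibody resin, wash, elute, finish by size exclusion, and rank all six on that preparation.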